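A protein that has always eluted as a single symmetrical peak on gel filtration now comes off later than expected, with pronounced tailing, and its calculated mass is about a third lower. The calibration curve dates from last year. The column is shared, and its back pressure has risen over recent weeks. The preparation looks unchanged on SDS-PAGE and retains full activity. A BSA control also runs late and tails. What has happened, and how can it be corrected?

The column is almost certainly fouled, and your protein is fine. Deposits raise the pressure and retard proteins, including BSA, so the old calibration gives a falsely low mass.

- Replace the top filter if possible, and check the inline filter.
- Clean at low flow, reversed if permitted, with one column volume of 0.5 M NaOH, then water and buffer. Check resin compatibility first, as silica will not tolerate this.
- Look for a gap above the bed, and lower the adaptor if needed.
- Rerun BSA. If it still tails, try the manufacturer's pepsin or detergent treatment, then repack or replace the column.

Once peaks are symmetrical, recalibrate before calculating any masses. To prevent a repeat, have everyone spin or filter their samples before loading.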